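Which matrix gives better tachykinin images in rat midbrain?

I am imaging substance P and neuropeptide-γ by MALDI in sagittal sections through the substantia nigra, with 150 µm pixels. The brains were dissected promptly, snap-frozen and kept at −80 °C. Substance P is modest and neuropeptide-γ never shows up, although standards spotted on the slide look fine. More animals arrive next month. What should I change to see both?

Change the tissue collection before the matrix. Your peptides are probably being digested, because cold merely suspends peptidases, and mounting a section likely wakes them again. No matrix restores a cleaved peptide.

Preheat a conductive heat stabilizer to 95 °C. Load the whole, unfrozen brain, evacuate the holder and start the structure-preserving program for fresh tissue no later than a minute after decapitation, with the same delay for every rat. Let the instrument finish so that the core gets hot, then freeze and store at −80 °C.

Many intact peptides come up severalfold this way, and neuropeptide-γ may become detectable. The brain will be a little flatter and drier, with small holes, which is acceptable at your pixel size. Test the morphology before going much finer.

The gain depends on peptide and region, and the evidence for its size is limited, so run a few snap-frozen brains alongside. In each region, divide the substance P(1–9) intensity by that of intact substance P. A lower ratio, with the parent rising and the fragment falling, shows preservation rather than a general improvement in sensitivity.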